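If you studied protein droplets, you would naturally assume that a mutant which loses both droplets and function proves that droplets matter. Replace the aromatic residues in TDP43's disordered segments, and droplets and splicing both suffer. But you have also removed two tryptophans that help splicing in another way. Your edit did two things, and you counted one.

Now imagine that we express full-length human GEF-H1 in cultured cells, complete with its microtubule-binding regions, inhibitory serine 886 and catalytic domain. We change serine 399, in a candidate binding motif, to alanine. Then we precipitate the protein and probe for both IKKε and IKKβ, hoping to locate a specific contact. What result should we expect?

Once more we are counting one effect per edit, so any other will be billed to our motif. The analogy can't tell you what that other effect is. You have to know that S399A sharply increases phosphorylation at S886. Expect IKKε to vanish while IKKβ stays, which looks just like a specific contact.

Yet the loss is indirect, and adding S886A brings IKKε back. So before you call that serine necessary, run four lanes: wild type, S399A, S886A and the double. Blot for bait, IKKε and phospho-S886, and normalise to bait. Look for increased phosphorylation in S399A, and judge the double's recovered binding against S886A alone.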